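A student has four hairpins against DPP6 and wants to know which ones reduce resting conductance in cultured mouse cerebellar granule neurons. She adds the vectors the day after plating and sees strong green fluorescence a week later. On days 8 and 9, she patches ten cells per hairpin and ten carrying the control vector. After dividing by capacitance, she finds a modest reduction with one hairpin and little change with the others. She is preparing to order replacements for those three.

**1. Do these recordings justify replacing the three hairpins?**

They do not. At 8–10 days in vitro, these neurons are still changing electrically. They stabilise at about two weeks, when DPP6 knockdown alters conductance much more, so a working hairpin can look inactive earlier. Fluorescence only shows that the vector is expressed. Same-day controls correct for drift and capacitance corrects for size, but neither supplies an effect that has not developed.

**2. How should she repeat the experiment?**

She should book days 14–18, counted from plating, and arrange feeding and spare coverslips so that healthy cells last until then. Any extra cells should come from extra preparations, without starting earlier.

Before comparing hairpins, she should confirm that control cells fire repetitively without sodium channel blockers, and that their resting potential and input resistance no longer trend across days. The timing evidence is qualitative and does not separate maturation from longer hairpin exposure. If her culture protocol is unfamiliar, she should pilot control and knockdown cells at about days 10, 14 and 18, then fix the window.

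Within it, she should interleave all five conditions, measure G = ΔI/ΔV with small steps near rest, and record capacitance, resting potential and threshold current.

**3. What would show that a hairpin works specifically?**

The cells should be depolarised, with higher input resistance, a much lower threshold current and unchanged capacitance. Some conductance will remain, so good hairpins may tie near a floor, which she should estimate from her own cells.

The control-minus-knockdown current should rectify outwardly and reverse near the potassium equilibrium potential. Resting conductance should lose its sensitivity to pH 6.0, zinc or muscarine, consistent with loss of a TASK-3-like current. She should judge acid block by conductance, because acid also blocks sodium channels and confounds threshold. Finally, hairpin-resistant DPP6 should restore the resting properties.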